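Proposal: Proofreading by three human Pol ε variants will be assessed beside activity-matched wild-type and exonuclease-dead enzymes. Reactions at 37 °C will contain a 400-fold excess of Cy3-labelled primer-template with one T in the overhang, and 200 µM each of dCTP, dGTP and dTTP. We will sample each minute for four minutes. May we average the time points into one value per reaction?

Review: Every average will describe errors at one base, and would say little about editing if those errors went uncorrected even by intact enzyme. That can occur at template C without dGTP, where wild-type Pol ε can rival exonuclease-dead enzyme, mainly by inserting an A that perhaps escapes excision.

Your stall, though, is at T. Like A and G, it reveals proofreading with high dNTPs and excess DNA, so the design needs no additions. Results are mixed between laboratories, and your planned control lanes are the place to check the separation.

Analyse as usual. Calculate 100 × full-length / (full-length + stalled), ignoring unextended primer. Confirm that products accumulate, ample primer remains and the percentage holds steady, then average the four points.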